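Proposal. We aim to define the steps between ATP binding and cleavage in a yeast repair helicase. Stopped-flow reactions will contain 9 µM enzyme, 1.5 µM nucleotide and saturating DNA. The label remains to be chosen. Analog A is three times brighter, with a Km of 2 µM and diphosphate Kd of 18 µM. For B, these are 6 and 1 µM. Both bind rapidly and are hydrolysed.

Review. The applicants will infer individual events from their summed output, which is risky whenever the contributions differ, since addition can smooth away or cancel them. Neuroscientists meet this when mapping a visual neuron with flickering bars: so many overlapping inputs respond together that their separate spatial profiles are lost.

The overlapping contributions here are a possible conformational brightening and the dimming of released product. With A, only a third of the diphosphate would remain bound. The resulting drop could flatten or invert the slow phase, leaving a real intermediate out of the scheme. Greater brightness and a lower Km offer no protection.

I recommend B, whose diphosphate Kd is well below the enzyme concentration, giving about 90% retention. Whether its label senses the change must still be tested. Measure cleavage by quench-flow, bearing in mind that a conformational step that limits cleavage will show the same rate. To establish their order, add B-labelled ATPγS and verify negligible hydrolysis during recording. A pre-cleavage change should persist, level off in rate as enzyme increases, and survive use of a single-isomer label.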